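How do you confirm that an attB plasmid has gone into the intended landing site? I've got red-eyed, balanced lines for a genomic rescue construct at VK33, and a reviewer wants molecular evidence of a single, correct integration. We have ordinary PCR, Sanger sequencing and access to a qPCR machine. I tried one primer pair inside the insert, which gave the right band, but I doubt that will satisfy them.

I'd amplify and sequence both integration junctions, show loss of the empty attP site, and measure copy number by qPCR. Your internal band says nothing about location and could even come from the endogenous gene.

Integration converts attP and attB into attL and attR. For each junction, pair a vector primer with one in the landing cassette, checking orientation on a predicted map, and Sanger sequence across the crossover. Other docking lines share that cassette, so also amplify from the flanking genome at 65B2 into the piggyBac end to confirm that it is VK33. Run uninjected VK33, w1118 and water alongside.

Primers spanning attP should give a short product from uninjected VK33 and none from transgenic homozygotes. Include a control amplicon to show that the DNA amplifies. If homozygotes die, rely on the junctions, since the balancer has no attP either.

Junction PCR cannot exclude extra copies. For qPCR, use a vector-specific amplicon, normalise to an autosomal single-copy gene, and compare heterozygotes with a known single-copy line, using three DNA preparations each. Alternatively, amplify within the rescue fragment: with the endogenous locus intact and autosomal, expect two copies in wild type, three in heterozygotes and four in homozygotes.

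Test two independent lines if you have them, and present the map, gel, traces and copy numbers in one supplementary figure.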